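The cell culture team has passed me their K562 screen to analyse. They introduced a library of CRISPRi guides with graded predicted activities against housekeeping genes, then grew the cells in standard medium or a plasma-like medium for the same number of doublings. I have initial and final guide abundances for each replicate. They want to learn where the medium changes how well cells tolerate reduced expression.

Depletion has a floor, and highly dosage-sensitive genes reach it with even modest guides. If one medium sensitizes them further, the evidence is confined to the least active guides, which a whole-curve area largely averages away. Alongside area, then, I will subtract the two media's fitted log2 fold changes at zero predicted activity, using unconstrained intercepts. I will call hits separately for each measure from bootstrap 95% intervals and hand back the merged list, keeping intercept hits however small their area, provided several weak guides support them.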